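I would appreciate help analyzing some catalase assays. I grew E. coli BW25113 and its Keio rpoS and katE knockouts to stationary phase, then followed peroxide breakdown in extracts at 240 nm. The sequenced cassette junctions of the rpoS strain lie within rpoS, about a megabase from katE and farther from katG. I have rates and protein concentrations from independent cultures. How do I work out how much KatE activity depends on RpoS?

Data like yours come from strains in which a cassette has replaced the DNA between two homology arms, so the rates reflect the loss of everything in that interval. This causes trouble when a regulator adjoins its target and the deletion takes part of the target or its promoter. Low activity then says nothing about regulation, which is why one maps the interval from the construction primers and rebuilds any deletion that intrudes.

Your junctions already locate the deletion within rpoS, about a megabase from katE and farther from the other catalase gene. It cannot have removed any part of either, so use the strains you have and make the usual comparison.

1. Take the initial linear slope of each trace, subtract the blank without extract, and divide by the amount of protein added.
2. Average the independent cultures for each strain, confirming that they were harvested at a comparable stage of stationary phase.
3. Use the katE knockout as the background, since KatG also breaks down peroxide.
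4. Calculate the dependent fraction as (parent − ΔrpoS) / (parent − ΔkatE), and give an uncertainty based on the variation among cultures. A value near one means that nearly all KatE activity requires RpoS under these conditions.
5. Consider whether KatG contributes equally in all three strains, as the formula assumes. If that is doubtful, assay an rpoS katE double mutant and use 1 − (ΔrpoS − double mutant) / (parent − ΔkatE).
6. Finish with the routine controls. An unrelated knockout with the same cassette should resemble the parent, and rpoS on a plasmid should restore activity to the rpoS mutant.

You can then report the result as the dependence of KatE activity on RpoS in stationary phase.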